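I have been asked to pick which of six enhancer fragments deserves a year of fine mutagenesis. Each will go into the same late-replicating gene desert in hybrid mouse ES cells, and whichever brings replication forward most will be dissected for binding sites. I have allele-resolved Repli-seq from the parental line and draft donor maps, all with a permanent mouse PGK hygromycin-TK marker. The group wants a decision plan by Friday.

A hasty ranking could send us off to mutate an inactive fragment. Mouse PGK can advance a late domain by itself, so a dud could look active, and real differences could be masked.

My first job is therefore to replace it with human PGK in every donor and verify the swap by sequence. The human promoter gives resistance while leaving timing alone at most sites. That depends on a short transcript, so I will retain the polyA signal and avoid facing any long gene. I also need a seventh line containing only the marker, because the direct evidence favoring one PGK over the other is narrow.

For each biological replicate, I will calculate log2(early/late) per allele in 50-kb bins. The advance is the edited-minus-homolog difference, less that difference in the parent. I will test the bins and average over the domain.

I will rank fragments only once the seventh line sits within replicate variation and I have checked all lines for readthrough by allele-resolved nascent RNA sequencing. If the winner raises transcription, it must still work after marker excision before we commit the year.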